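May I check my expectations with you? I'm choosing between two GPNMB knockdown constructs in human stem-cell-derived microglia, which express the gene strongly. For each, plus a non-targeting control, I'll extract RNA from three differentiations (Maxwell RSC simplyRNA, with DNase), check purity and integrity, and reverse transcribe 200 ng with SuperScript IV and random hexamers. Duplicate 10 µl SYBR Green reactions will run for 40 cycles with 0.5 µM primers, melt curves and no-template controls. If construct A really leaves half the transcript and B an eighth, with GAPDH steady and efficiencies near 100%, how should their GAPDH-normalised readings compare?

I'll start from the amplification. At nearly 100% efficiency, each halving of template delays the threshold crossing by one cycle. Half the transcript costs one cycle and an eighth costs three, and steady GAPDH leaves those shifts intact after normalisation.

I do wonder whether genomic DNA could add a background signal, since that would compress the stronger knockdown most, and no-template controls would not reveal it. A melt curve could miss it too if the genomic product were identical. But to make B read as a quarter instead of an eighth, the background would have to equal about a sixth of the control's true GPNMB signal. Here the RNA is DNase-treated, and a strongly expressed transcript greatly outnumbers the two gene copies per cell even before that treatment. Even a generous background of 1% would only move B from 12.5% to about 13.4%, so I can set this aside.

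Could B leave so little template that primer dimers distort the SYBR signal? With an abundant transcript and 200 ng of input RNA, a three-cycle delay should remain comfortably within the quantitative range, and your melt curves and no-template controls cover that possibility.

So I expect ΔΔCt values of about +1 for A and +3 for B against the non-targeting control, giving relative expression of 0.50 and 0.125. B's normalised Ct should be two cycles higher than A's, meaning a quarter as much remaining transcript. B is the stronger construct, with 87.5% knockdown against 50%.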